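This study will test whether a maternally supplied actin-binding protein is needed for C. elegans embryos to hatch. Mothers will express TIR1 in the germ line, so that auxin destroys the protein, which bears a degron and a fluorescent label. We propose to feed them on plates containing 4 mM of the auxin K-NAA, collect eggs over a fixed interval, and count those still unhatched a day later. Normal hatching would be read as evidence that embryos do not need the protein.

Hatching will be analyzed under two auxins before any negative is accepted. In larvae expressing TIR1 throughout the soma, 4 mM IAA arrests most animals depleted of NHR-25, while 4 mM K-NAA arrests none. Embryos and germ line TIR1 lie outside that evidence, but a similar difference here could make an essential protein look unnecessary.

Synchronized mothers will be divided among 4 mM IAA, matched ethanol, 4 mM K-NAA and unsupplemented plates. TIR1-only mothers will receive all four treatments to expose toxicity. We will score at least 100 eggs per condition and compare each auxin with its own control, presuming neither to be stronger. Embryos will be imaged at the same dose, after at least two hours of maternal exposure.

Matching defects with healthy controls will permit either auxin in later hatching assays. Conflicting outcomes will be repeated on fresh plates and presented separately. Normal hatching on both will count as inconclusive if fluorescence remains. If it has vanished, we will examine embryos from mothers with a null germ line before declaring the protein unnecessary.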